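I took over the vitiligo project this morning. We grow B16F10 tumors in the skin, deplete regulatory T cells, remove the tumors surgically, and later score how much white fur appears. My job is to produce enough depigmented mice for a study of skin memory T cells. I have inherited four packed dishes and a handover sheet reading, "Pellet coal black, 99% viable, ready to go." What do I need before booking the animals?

I should thaw a fresh vial and discard these dishes. Coal black sounds right for a pigment project, but it points to overgrown, dendritic cells, which give weaker tumors and less vitiligo. That 99% only tells me they are alive.

I'll split the replacements before 80% confluence every time, and look for gray-to-white pellets at each spin. If they turn black, I start again. Melanin may merely accompany the real problem, and I don't know that the change is permanent, but I won't stake weeks of mouse work on a recovery.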